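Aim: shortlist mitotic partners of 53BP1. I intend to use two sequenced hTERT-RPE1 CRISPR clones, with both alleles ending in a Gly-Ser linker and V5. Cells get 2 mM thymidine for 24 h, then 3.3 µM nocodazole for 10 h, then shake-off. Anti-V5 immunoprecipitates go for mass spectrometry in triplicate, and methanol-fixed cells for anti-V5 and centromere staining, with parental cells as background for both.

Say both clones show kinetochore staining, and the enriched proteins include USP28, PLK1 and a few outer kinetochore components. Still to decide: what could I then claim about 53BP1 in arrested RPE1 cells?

Because both alleles are tagged, it is worth asking whether V5 changes how 53BP1 behaves. The tag follows the tandem BRCT domains, which bind USP28 and p53, and any defect would be shared by both clones and invisible in the parental anti-V5 control. However, V5 is only 14 residues on a flexible linker, and recovering USP28 would be direct evidence that the neighbouring domains still work. Kinetochore staining is also what untagged 53BP1 gives in early mitosis. A subtle change in affinity or residence time remains possible, but to undermine your shortlist the tag would have to create this localisation and these associations, which is unlikely. Comparing it with untagged protein would matter more if you went on to measure arrival and departure times.

The arrest itself sets the scope. At 3.3 µM, nocodazole leaves kinetochores unattached with expanded outer layers, which may favour recovery of their components. The time spent in mitosis can also affect 53BP1's localisation and partners. Assuming you wash out the thymidine, cells will spend much of the ten hours finishing S phase and G2, so your shake-off should mostly collect cells arrested for up to a few hours. This would limit extrapolation to normal mitosis, but your question is already about arrested cells.

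You could claim that endogenously tagged 53BP1 localises to kinetochores in nocodazole-arrested RPE1 cells and co-purifies with USP28, PLK1 and the identified outer kinetochore proteins. With two clones agreeing and parental background accounted for, that is a sound shortlist of mitotic partners, and I would go ahead as planned. Describe them as associated proteins, since the pull-down pools soluble and kinetochore-derived 53BP1 and does not establish direct binding, a single shared complex or association exclusive to mitosis.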